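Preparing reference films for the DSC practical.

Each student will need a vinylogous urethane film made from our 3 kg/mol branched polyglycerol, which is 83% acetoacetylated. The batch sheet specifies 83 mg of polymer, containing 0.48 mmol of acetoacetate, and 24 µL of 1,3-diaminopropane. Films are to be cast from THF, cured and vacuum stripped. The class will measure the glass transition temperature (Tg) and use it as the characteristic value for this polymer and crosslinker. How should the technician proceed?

Follow the sheet as written. Diaminopropane lowers the Tg of these networks, even after stripping, when it is fed at 2.4 or more amine groups per acetoacetate. Here, 24 µL is 0.288 mmol, which supplies 1.2 amine groups per acetoacetate. There is no large excess, and this feed gives the diamine's highest Tg.

1. Dissolve the polymer in 9.6 mL of THF, so that the reactants mix evenly at 0.05 M acetoacetate.
2. Add the diamine in 288 µL of THF, because dilution helps it disperse.
3. Pour into a 5 cm Teflon dish, which releases the film easily, and let the solvent evaporate overnight at room temperature.
4. Cure under vacuum for 1 hour at 85 °C to advance the condensation and remove water.
5. Strip under vacuum at 150 °C for 15–60 minutes to remove free diamine.
6. Run DSC at 10 °C/min and read the second heating, since the first erases thermal history. Enter that Tg as the reference value for the class.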